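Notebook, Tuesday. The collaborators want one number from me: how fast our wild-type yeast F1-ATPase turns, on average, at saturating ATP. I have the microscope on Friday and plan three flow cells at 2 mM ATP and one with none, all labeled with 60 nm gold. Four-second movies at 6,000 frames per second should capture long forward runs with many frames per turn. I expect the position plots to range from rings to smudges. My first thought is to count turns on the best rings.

What would those rings represent? For wild-type yeast F1 on 60 nm gold, choosing clear circles and timing their angles puts maximum speed roughly a fifth lower than using power spectra to choose and measure. Probably the attractive rings are mostly slower motors, but that explanation is unproven.

Could I count turns on the smudges too? No. Many are real rotors, but whenever noise throws a track across its center I risk dropping a turn. A spectrum finds the repeating motion without needing an angle in every frame. My runs should be sustained, one-way and far below half the frame rate, which is what it requires.

So my script must start by tracking everything. I'll remove pairs by brightness or orbit radius, along with tracks that jump to a neighbor. For each survivor I'll take the two-sided power spectrum of z = x + iy, giving forward power F and reverse power R.

Next I need a directionality score, sum(F − R)/sum(F + R). The sums end at 3,000 Hz and begin at the lower of 10 Hz and 5% of typical speed, to keep drift out. If a motor pauses, I'll use its longest run above one-third of its own maximum speed. Then I'll fit a Gaussian to F − R and read revolutions per second from its center.

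My initial pass marks will be 0.15 for the whole record, 0.2 during spinning, and a Gaussian area of at least 80% of the area under F − R. Detections in the ATP-free cell and detections running backward will give me estimates of false positives, and I'll move the score thresholds if those are too common.

This should admit far more motors and tighten the estimate. The collaborators will get the mean spectral speed of all accepted beads, with the selection rules attached.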